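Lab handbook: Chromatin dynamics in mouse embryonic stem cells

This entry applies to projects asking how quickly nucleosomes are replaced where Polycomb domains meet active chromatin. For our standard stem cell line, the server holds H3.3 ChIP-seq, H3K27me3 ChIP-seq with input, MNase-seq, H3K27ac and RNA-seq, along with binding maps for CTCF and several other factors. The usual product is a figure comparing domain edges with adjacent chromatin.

1. Obtain a direct turnover measurement from the same cells, such as CATCH-IT metabolic labeling of new histones, and let it decide between faster and slower. H3.3 abundance depends on both variant choice and residence time, so its general agreement with turnover can reverse locally. In fly cells, low-salt H3.3 peaks at dCTCF-bound boundaries where labeling dips, while both rise at GAGA factor sites. This rests on averages from one cell line, so the direction in mouse must be measured.

2. Use a uniform culture, because mixed cell states blur transitions. Count input-normalized H3K27me3 in 200 bp bins and calculate T = (L − R)/√min(L, R), where L and R are the left and right mean signals, floored above zero.

3. Find candidates with 4 kb flanks, using a threshold from randomly resampled bins. In each, take the bin maximizing |T(4 kb) × T(600 bp)|, because imprecise alignment smears narrow features.

4. Turn all edges to face the same way. Confirm that H3K27ac and expression are higher on the euchromatic side, which catches orientation errors.

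5. Sort edges by the proteins bound within 1 kb, since opposite behaviors cancel in a pooled average. Keep each protein's non-boundary sites to see whether an effect is specific to edges.

6. Plot H3.3, labeling and nucleosome density for each class, comparing the H3.3 peak position with its flanks. Include a positive control where both signals should rise. Flies offer GAGA factor sites, and active promoters are a reasonable candidate here.

7. Check whether any labeling dip survives accounting for occupancy, because fewer nucleosomes can mean less label.

8. Report class averages, which cannot establish how one site behaves or what causes a boundary. If labeling is unavailable, report only H3.3 enrichment, however well the replicates agree.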